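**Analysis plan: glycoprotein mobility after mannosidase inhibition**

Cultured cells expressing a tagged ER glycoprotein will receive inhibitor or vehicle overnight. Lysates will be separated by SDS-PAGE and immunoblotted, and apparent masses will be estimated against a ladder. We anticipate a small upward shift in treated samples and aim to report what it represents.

Agreement with a predicted mannose mass will not establish the cause, because an uncleaved signal sequence adds a comparable 2–4 kDa. Denatured samples from both conditions will share one gel, undigested and completely digested with PNGase F. We will estimate the glycan contribution by subtracting the gap after digestion from the gap before it.

Any remainder will be reported as unexplained by mannose alone. Such a remainder can occur with overexpressed EDEM1 after prolonged kifunensine, although its generality is unknown. Delayed signal cleavage will remain a hypothesis pending N-terminal analysis.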